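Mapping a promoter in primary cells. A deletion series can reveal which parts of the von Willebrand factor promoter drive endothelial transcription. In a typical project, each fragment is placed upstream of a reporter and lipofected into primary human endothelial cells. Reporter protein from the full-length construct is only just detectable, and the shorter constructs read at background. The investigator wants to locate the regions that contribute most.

Background readings cannot rank fragments, and additional DNA seldom fixes them reliably, because innate sensing of plasmid appears to restrict expression. Limit total DNA to 2.5 µg per million cells and inhibit TBK1/IKKε with 5 µM MRT67307, starting at lipofection. Complete medium is suitable. Renew the drug at the 4-hour rinse, since brief treatment fails. Remove it at about 24 hours and assay a day afterward, handling all constructs identically. A gain near four- to fivefold is plausible but may vary with promoter, so verify it using the full-length construct with and without inhibitor.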